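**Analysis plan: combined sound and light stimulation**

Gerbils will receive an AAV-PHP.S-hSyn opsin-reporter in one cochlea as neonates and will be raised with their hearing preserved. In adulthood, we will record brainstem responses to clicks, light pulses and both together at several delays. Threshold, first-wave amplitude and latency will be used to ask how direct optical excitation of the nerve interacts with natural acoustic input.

Cell identity will be settled before the interaction is analysed. Neonatal delivery of at least one vector of this type labels most of the injected gerbil ear's inner hair cells, so light and sound could act on the same sensory cells. Inspecting only the ganglion would conceal this.

We will stain each turn for reporter, calretinin and parvalbumin in about three working-dose ears and one from an uninjected animal. Labelled and total inner hair cells will be tabulated, with the cutoff set two standard deviations above mean non-neural background.

Ordinary optical thresholds and amplitudes will not count as evidence of specificity. In adults these are similar with or without labelled hair cells, although the first wave arrives roughly 0.7 ms later near threshold when such cells are present. What a complete, largely labelled row contributes is still unknown.

An intact negative row beside positive neurons will permit the planned interpretation. If the row is positive, we will describe the preparation as mixed and add a deafened, light-only control group before attributing any effect to direct nerve excitation.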